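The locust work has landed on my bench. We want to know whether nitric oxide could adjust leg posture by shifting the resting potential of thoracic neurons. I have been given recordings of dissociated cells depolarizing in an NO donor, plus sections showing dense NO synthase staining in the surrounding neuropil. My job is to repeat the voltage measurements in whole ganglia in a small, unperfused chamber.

What catches my eye is all that synthase around the cells, with no flow through the bath. Local NO could already be driving the response to its limit. The donor would then look inert, and I might wrongly dismiss NO or credit inhibitory wiring.

I therefore need ganglia with synthesis suppressed, alongside vehicle controls of the same age. The snail recipe is 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours. Its support is slim and may not extend to insects, so I will vary the incubation until any recovery plateaus.

Each group gets the dose used on dissociated cells, since the donor bypasses synthase. My measure is the voltage between spikes at 30 seconds and 3 minutes, minus baseline. A response that returns in inhibited ganglia relative to controls points to saturation, especially if inhibitors and a scavenger each hyperpolarize the resting cell.

If nothing returns, I will check sheath penetration and completeness of inhibition, then synaptic opposition and dissociation effects. I will skip low-calcium saline, which could disrupt both NO production and its target channels.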